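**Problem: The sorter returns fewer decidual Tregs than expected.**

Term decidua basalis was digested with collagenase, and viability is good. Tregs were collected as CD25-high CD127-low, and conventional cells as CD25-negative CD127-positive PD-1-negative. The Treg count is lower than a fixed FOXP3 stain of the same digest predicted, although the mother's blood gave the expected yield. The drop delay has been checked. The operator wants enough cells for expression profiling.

**Likely cause:** The gate rejects genuine decidual Tregs bearing CD127.

**Remedy:** Add CD26 and switch to CD25-high CD26-low, ignoring CD127. Leave the blood settings alone. Also widen the decidual conventional gate to CD25-low/intermediate, keeping a gap below the Tregs and dropping the CD127 and PD-1 restrictions. These favour resting cells, and PD-1-high cells without FOXP3 are most likely conventional effectors.

**Confirm:** Results elsewhere are inconsistent. In fixed samples from several donors, check that the new gate captures more of the FOXP3+ Helios+ population at acceptable purity.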